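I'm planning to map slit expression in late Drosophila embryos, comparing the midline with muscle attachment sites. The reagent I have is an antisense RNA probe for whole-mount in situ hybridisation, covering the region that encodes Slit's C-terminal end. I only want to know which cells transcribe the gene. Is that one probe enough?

Using a single C-terminal reagent is routine, but it can mislead when you judge cleavage on a Western blot. Some fly embryo extracts seldom show Slit-C despite processing. Labs get different results, so anyone blotting should check their extract with antibodies to both ends, looking near 40 and 80 kDa for Slit-C.

Your probe, however, binds RNA in fixed embryos. What happens to the protein's fragments has no bearing on that signal. Go ahead with your one probe, include the usual sense control, and map the stained cells.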